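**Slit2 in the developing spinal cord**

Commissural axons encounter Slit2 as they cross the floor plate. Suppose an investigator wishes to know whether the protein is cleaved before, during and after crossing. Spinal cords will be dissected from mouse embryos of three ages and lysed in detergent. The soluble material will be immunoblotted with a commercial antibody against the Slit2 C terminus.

The most useful addition to this design is a validated antibody against the N terminus. The two products of a cleavage need not be equally detectable. In some Drosophila embryo extracts, Slit-N is obvious while Slit-C is usually missing. Fly laboratories obtain differing results, with Slit-C appearing sporadically near 40 kDa or readily near 80 kDa. Whether mouse cord poses a similar difficulty must be tested in the investigator's own lysates.

First, probe every age for both ends. Mammalian Slit2-C is generally expected around 55 to 60 kDa, but leave the membrane uncut so that the 40 and 80 kDa regions are also visible. Confirm band identity with Slit2-deficient tissue where available. If neither fragment appears, test the antibodies on material known to contain cleaved Slit2.

Second, if only Slit2-N is found, blot a hot-SDS extract of the insoluble pellet and the medium in which fresh cords have been gently dissociated. Concentrate that medium only through a filter with a cutoff well under 40 kDa. Include any fraction containing Slit2-C in all subsequent work.

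Third, if both fractions are negative, consider collagenase, although the fly conditions are only a starting point for mouse tissue. About 75 fly embryos are dissociated in 500 µL of M3 medium with six loose-pestle Dounce strokes; for cords, substitute a mammalian medium. The cells are pelleted, washed in PBS and held for 20 minutes at room temperature in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase. Following a seven-minute spin at 4,000 × g, the supernatant is blotted beside an undigested control. The enzyme preparation might itself generate a fragment, so incubate soluble full-length Slit2 with and without it, and reject the result if digestion produces the same band.

Finally, describe any missing Slit2-C as undetected under these conditions. Without assigning a fraction cleaved, report processing at each age where Slit2-N is present.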